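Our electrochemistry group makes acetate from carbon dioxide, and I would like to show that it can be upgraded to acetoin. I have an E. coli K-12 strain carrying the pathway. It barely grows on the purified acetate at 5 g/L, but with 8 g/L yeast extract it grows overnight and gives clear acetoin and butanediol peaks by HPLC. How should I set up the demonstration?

Replace the extract first, because it can supply nearly all of those products. An acetate-free control would reveal this without improving conversion.

Use buffered mineral medium containing trace metals, vitamins, 5 g/L acetate and one starting dose of 0.88 g/L aspartate. Prefer a host lacking ldhA and adhE, even with full aeration. Sum acetoin and butanediol, subtract the sum from matched acetate-free cultures, and divide by acetate consumed.

This recipe rests on E. coli W derivatives, so test several aspartate doses, including zero, in your K-12 strain.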